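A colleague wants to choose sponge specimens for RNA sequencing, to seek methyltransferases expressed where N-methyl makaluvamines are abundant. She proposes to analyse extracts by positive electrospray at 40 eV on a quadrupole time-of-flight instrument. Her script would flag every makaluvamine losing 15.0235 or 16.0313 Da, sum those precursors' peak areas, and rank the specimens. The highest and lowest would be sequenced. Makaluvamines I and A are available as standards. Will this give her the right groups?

The flagging rule needs replacing before she pays for sequencing. Those masses correspond to •CH₃ and CH₄, and makaluvamine I loses both under her intended conditions although it has no methyl group. A sponge rich in that compound could therefore land in her highly methylated group, blurring the very contrast she wants to study. I would revise the work as follows.

1. Calibrate the instrument and determine its mass bias with known compounds.
2. Inject makaluvamine I and the N-methyl standard, makaluvamine A, using the extract method. Below the precursor of I at m/z 188.082, look for 173.058 and 172.051. Accuracy must be sufficient to exclude 173.071 and 172.063, the products of NH and •NH₂ loss. This shows how the methyl-free compound behaves in her hands and supplies two reference spectra.
3. Rebuild the flag around precursor formula and agreement with a whole reference spectrum. This change matters most. Protonated I is calculated at 188.0818, while the methylated makaluvamines A and C both appear at 202.0975. Methyl-loss peaks can stay in matches to standards acquired the same way.
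4. For compounds without references, the first thing to try is a search for a 14.0157 Da shift in both the precursor and a core fragment, relative to an unmethylated makaluvamine. That approach is unproven, so she should test it on the standards before using it. Even a convincing shift only reveals an extra CH₂. Placing it on nitrogen takes NMR, or a standard with matching retention time and spectrum.
5. Keep separate totals for established N-methyl compounds, established methyl-free compounds and unassigned ones. Anything supported solely by methyl loss belongs in the third total.

She should then rank specimens on the established N-methyl total, keep those dominated by unassigned signal out of the low group, and sequence the two ends of that ranking.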